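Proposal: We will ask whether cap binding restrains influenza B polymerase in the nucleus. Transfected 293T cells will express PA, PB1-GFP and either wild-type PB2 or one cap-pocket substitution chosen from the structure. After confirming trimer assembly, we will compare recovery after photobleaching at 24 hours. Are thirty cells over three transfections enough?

Review: That number is reasonable, but every replicate relies on one alteration removing just one activity. Functions share structural parts, and when two fail together, the intended one gets all the credit. A domain swap meant to stop cleavage of the fly receptor Robo3, for example, removes its binding to a helper protein.

Here the vulnerable function is attachment to slow host partners, whose loss would speed recovery and falsely implicate cap binding. In influenza A, PB2 F363A assembles normally but loses most RNA polymerase II (Pol II) association, which probably contributes to its fourfold faster movement. F404A keeps both the association and normal mobility.

For influenza B this is only a suspicion, so test it before booking microscope time. Purify both trimers through tagged PB1, compare endogenous serine-5-phosphorylated Pol II per complex, and image a mutant that retains it. Also verify loss of cap binding and cap-dependent transcription. Labs disagree on whether F404A is defective, and normal recovery is uninformative if your mutant still works.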